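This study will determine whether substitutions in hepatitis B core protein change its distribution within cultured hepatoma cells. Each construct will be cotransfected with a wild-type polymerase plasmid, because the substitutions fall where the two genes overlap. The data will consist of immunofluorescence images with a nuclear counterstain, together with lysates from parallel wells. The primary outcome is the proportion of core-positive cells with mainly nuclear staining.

A quick comparison at a generous polymerase dose could label a nuclear mutant as unchanged, because excess polymerase tends to keep core cytoplasmic. Subtle phenotypes are probably most vulnerable.

The primary analysis will therefore use a polymerase-to-core plasmid mass ratio below 1:5, identical for all constructs. For total DNA T, polymerase must stay under T/6. This limit derives from one construct in Huh7 cells, and the size of the bias is unknown. We will check it using a nuclear mutant at 1,750 ng with 0, 60, 125 or 250 ng polymerase, balanced with empty vector. If nuclear staining declines with dose, we will favor the lower doses.

Wild type will be characterized across several doses and times, since it can be nuclear early or when weakly expressed. Comparisons will share dose, harvest time and antibody, with similar expression verified by immunoblot.

We will classify about 500 positive cells per coded sample as nuclear, cytoplasmic or mixed in three independent experiments, then confirm shifts by fractionation. Any cytoplasmic call must also hold without added polymerase.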